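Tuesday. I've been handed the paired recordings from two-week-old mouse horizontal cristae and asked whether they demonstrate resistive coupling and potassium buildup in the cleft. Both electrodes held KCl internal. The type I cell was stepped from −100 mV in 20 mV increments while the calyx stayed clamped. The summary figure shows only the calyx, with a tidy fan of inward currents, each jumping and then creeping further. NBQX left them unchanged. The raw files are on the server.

The usual reading would assign the jump to coupling and the creep to accumulation, with NBQX excluding AMPA receptors. Its flaw is that a KCl pipette that has lost its seal could produce the entire figure by ejecting K+ on each depolarization. I need evidence of a hair cell in those exact sweeps.

I'll start with the unsubtracted presynaptic channel, block by block. Holding voltage over holding current should exceed about 100 MΩ. If holding at −100 mV takes around −10 nA, I have only 10 MΩ and probably an open tip.

Next come the ±10 mV pulses near −100 mV. I should see the membrane charge. Filter-limited square edges would mean the seal is gone, even if big steps show some slow growth.

Then I'll correct the pipette offset and plot current against voltage. Curvature, with tails in the traces, means a cell, while a line through the origin means failure. I can't use magnitude, because a genuine 80 nS is too near a failed 100 nS.

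The calyx gives me two supporting checks. Are its on and off jumps symmetric, instead of a gradual build, sudden drop and multicomponent decay? Does its own +10 mV step relax with a time constant within about 10% of the creep's? Either would point toward artifact.

Failed blocks come out, since at best they show sensitivity to applied K+ on one calyx face or the other. Blocks missing the presynaptic channel support no claim. The cutoffs are rough and the ejection mechanism is inferred, so I'll also track each pair over time for partial failure.

For survivors, I'll correct voltages for series resistance and use end-of-step and immediate tail currents to get G = (Iss − Itail)/(Vss − Vtail), then Erev = Vss − Iss/G. Accumulation predicts a more positive Erev with more outward current. For fast coupling, I'll look for calyx action currents mirrored without lag in the hair cell. Finally, I'll request fresh pairs with 15 mM 4-aminopyridine and 30 mM TEA in the hair cell pipette, which should almost silence both evoked currents.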